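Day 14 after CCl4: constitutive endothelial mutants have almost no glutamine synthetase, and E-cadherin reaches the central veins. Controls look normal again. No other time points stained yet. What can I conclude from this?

You can conclude that the mutants lack normal pericentral identity at day 14, but not yet that they failed to restore it. If your mutation disrupts endothelial Wnt supply, low glutamine synthetase and E-cadherin reaching the central veins are just what I'd expect without any CCl4. My best bet is that they looked like this beforehand.

They may also never have been injured. CCl4 needs activation by Cyp2e1, itself a pericentral Wnt target, so you could be comparing recovered controls with mutants that had nothing to recover from. Endothelial Wls mutants can escape detectable injury from a single dose even with a few Cyp2e1-positive layers left. Other zonation mutants can have reduced or normal injury, so you need to measure it in yours.

Two sets of samples would sort this out. Start with age-matched untreated or vehicle mice of both genotypes, stained together with your day 14 sections for glutamine synthetase, E-cadherin and Cyp2e1. Then compare necrotic area on H&E and serum ALT at 24 to 48 hours, using banked material if you have it.

- If untreated mutants look like your day 14 mutants, you have a baseline zonation defect. A constitutive deletion can't distinguish failure to establish zonation from failure to maintain it.
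- If they start out zonated and suffer comparable injury, you have good evidence of impaired rezonation. Add day 28 to distinguish delay from lasting failure.
- If they start with a partial defect, compare each genotype with its own baseline. Unless initial injury was similar, you can't attribute later differences to repair alone.

Use four to six mice per group, and measure the width of the positive zone around several central veins per mouse. Identify the veins by the absence of an accompanying CK19-positive bile duct, since your usual zonal markers won't guide you in the mutants.

To test restoration directly, I'd use Cdh5-CreERT2 and start tamoxifen about 24 hours after CCl4, including uninjured deleted mice and tamoxifen-treated Cre-negative littermates. Confirm similar ALT rises on day 2. For now, you can safely write that "mutants show loss of pericentral glutamine synthetase and expansion of periportal E-cadherin 14 days after CCl4."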